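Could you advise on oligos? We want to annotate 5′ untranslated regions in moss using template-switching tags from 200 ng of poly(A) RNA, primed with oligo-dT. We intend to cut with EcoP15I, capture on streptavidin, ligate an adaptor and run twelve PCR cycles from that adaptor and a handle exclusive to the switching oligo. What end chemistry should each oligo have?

Your method manufactures the thing it detects, so ask what else could be converted into it. Reactive conditions seldom confine themselves to one starting material. Plant biochemists find that even slightly acidic extraction turns a precursor into phenylalanine, which is then counted as though the plant had made it.

For you, the convertible material is the primer. Reverse transcriptase possibly copies it to an unprotected 5′ end and appends the handle, though that hasn't been demonstrated. Unmodified oligo-dT can certainly leave its sequence in byproducts, and each such read is one fewer for locating a poorly expressed gene's start.

Order both oligos with 5′ biotin-TEG. This reduces those byproducts, though the evidence is slight and gives no magnitude. Don't be put off by poly(A) ends sticking to the streptavidin: your last PCR requires the switching oligo's handle, which they lack. Keep the modification on both primers when making double-stranded cDNA, and check an unfiltered pilot for the oligo-dT primer's sequence and its reverse complement.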